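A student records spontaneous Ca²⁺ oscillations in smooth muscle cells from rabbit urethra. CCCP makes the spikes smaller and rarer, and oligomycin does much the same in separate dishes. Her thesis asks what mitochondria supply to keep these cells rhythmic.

**What is the usual reading, and why is it unsafe?** Matching inhibition is blamed on ATP loss, but oligomycin can suppress oscillations by raising reactive oxygen species (ROS).

**What should she add?** She should run vehicle and each drug with and without the mitochondrial antioxidant MitoTEMPO (10 µM), compare inhibition (1 − after/before), and measure total ROS and superoxide. Findings vary between laboratories, so her cells need their own test.

**What if only oligomycin's inhibition eases?** Then ROS contribute to it, while CCCP probably acts through depolarization. Blaming ATP would require measuring it.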